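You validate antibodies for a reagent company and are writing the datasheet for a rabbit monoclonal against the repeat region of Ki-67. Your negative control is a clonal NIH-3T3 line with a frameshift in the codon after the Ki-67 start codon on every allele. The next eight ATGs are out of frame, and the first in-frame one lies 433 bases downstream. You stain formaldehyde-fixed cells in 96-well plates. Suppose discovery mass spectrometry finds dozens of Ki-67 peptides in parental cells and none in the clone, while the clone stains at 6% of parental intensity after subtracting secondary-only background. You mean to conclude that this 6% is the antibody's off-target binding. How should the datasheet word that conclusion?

Residual staining in a knockout measures off-target binding only if the epitope is absent. That is secure when the sequence encoding it has been deleted. This clone retains the entire repeat region, so the argument depends on no ribosome ever translating it.

Editing every allele excludes a surviving wild-type copy, and clonality makes parental contamination unlikely. The eight out-of-frame ATGs should intercept most scanning ribosomes, but they are no absolute barrier. Ribosomes can reinitiate after short reading frames or start at non-ATG codons, and alternative splicing can bypass the lesion. Such an early frameshift may also escape nonsense-mediated decay. Initiation 433 bases downstream would remove only about 145 residues from a protein of roughly 3,000, leaving every repeat intact. The antibody would recognize that product, and a few percent of normal output is plausible.

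The mass spectrometry does not close this gap. Discovery acquisition favours abundant ions, and a roughly seventeenfold drop could push every Ki-67 peptide below the identification threshold even when dozens appear in parental cells. Without a measured detection limit well below 6%, the result supports strong depletion but cannot establish absence. Secondary-only subtraction removes autofluorescence and secondary binding, yet says nothing about what the primary recognizes. Differences in proliferation or well position could shift the percentage somewhat, but would not identify its source either.

The data therefore fit cross-reactivity, truncated Ki-67 or a mixture. They support the antibody's specificity well, but assigning the remainder to off-target binding could blame it for correctly detecting its target.

Do not label the 6% off-target. Write: "Staining of formaldehyde-fixed NIH-3T3 cells fell by 94% in a Ki-67 frameshift clone after secondary-only subtraction. The remaining 6% is an approximate upper limit on off-target signal under these conditions and may include truncated Ki-67 undetected by discovery mass spectrometry." I am confident in that wording; residual Ki-67 is a real but unproven risk.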